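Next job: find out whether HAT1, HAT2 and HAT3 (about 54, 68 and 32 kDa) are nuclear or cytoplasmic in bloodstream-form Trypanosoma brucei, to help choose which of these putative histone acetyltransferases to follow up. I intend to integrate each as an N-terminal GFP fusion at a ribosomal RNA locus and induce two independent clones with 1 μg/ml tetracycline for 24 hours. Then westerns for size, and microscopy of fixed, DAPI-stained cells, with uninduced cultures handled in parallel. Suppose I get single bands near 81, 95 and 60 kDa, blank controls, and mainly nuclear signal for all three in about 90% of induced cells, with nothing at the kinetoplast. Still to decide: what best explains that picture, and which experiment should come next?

Adding about 27 kDa for GFP gives 81, 95 and 59 kDa, so the bands fit intact fusions, and the blank uninduced cultures argue against autofluorescence. If the localisation were nevertheless wrong, what would those controls have missed?

My first thought is overexpression from the ribosomal RNA locus. To mislead me, it would have to drive three normally cytoplasmic proteins into the nucleus in nearly every cell. Excess protein more usually saturates import or binding sites and spills into the cytoplasm, so I think that unlikely, although it could obscure a finer pattern or a small cytoplasmic pool.

Then there is the tag. GFP can diffuse into nuclei, and the smallest fusion might enter slowly, but diffusion alone would not concentrate it there, and the blots show no free GFP. An N-terminal tag could also mask a mitochondrial targeting sequence, so I would not treat the empty kinetoplast as proof against a mitochondrial role. Yet blocked mitochondrial import would usually leave a protein in the cytoplasm. Nuclear accumulation needs import or retention, which is just what I would expect of a histone acetyltransferase.

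The best explanation is that HAT1, HAT2 and HAT3 are all predominantly nuclear in bloodstream forms. Location therefore keeps all three as candidates, and I would choose between them by function. Next I would run inducible RNAi against each, confirm depletion, and follow growth, nuclear and kinetoplast counts, and site-specific histone acetylation by mass spectrometry or antibodies validated on trypanosome histones. Doing this in lines with a C-terminally tagged native allele would also track protein loss and check localisation at near-normal expression. I would prioritise the enzyme whose depletion removes a defined acetyl mark before any general decline in the cells.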